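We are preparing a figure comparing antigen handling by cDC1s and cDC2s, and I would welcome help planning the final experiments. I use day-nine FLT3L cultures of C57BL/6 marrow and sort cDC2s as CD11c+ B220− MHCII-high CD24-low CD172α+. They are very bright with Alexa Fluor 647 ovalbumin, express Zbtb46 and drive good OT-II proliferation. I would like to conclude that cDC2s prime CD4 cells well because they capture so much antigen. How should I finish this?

Re-sort your cDC2s as CD115− CX3CR1− before drawing that conclusion. Your brightest cells and your best stimulators are probably different cells. Precursors carrying both markers can occupy half your gate or more, and they take up much more ovalbumin while priming poorly. Zbtb46 offers no reassurance, since they express it too. They descend from common DC progenitors and pre-cDCs, so you cannot rely on monocyte exclusion either.

I would proceed as follows.

1. Extend your panel with CD115, CX3CR1, CD83 and a viability dye, keeping the 647 channel for antigen. Handle cells on ice during staining to protect CD115.
2. Take live singlets through your current gates, then display CD115 against CX3CR1. Place the boundaries with fluorescence-minus-one tubes and keep the double positives as a comparator.
3. Use CD83 within the double negatives to distinguish mature from immature cDC2s. Both prime CD4 cells well, but mature cells are far better if you later test CD8 responses.
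4. Record all three frequencies in every condition. The expected proportions rest on one laboratory's experience, and yours may differ.
5. Repeat uptake for one hour at 37°C with a parallel 4°C sample, reading each population individually.
6. Pulse another culture with 100 µg/mL ovalbumin for 30 minutes, then wash and sort. Plate graded numbers of each population with 25,000 naive OT-II cells for three to five days. Monitor survival, because precursors fare badly in co-culture and this may partly explain their weak priming.
7. Culture some sorted cDC2s overnight and look for clusters with dendrites.

Your purified cDC2s will probably be dimmer than before and more potent per cell, so do not read low uptake as a failed sort. Use them for the cDC1 comparison, and label the earlier data "cDC2-gated cells".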